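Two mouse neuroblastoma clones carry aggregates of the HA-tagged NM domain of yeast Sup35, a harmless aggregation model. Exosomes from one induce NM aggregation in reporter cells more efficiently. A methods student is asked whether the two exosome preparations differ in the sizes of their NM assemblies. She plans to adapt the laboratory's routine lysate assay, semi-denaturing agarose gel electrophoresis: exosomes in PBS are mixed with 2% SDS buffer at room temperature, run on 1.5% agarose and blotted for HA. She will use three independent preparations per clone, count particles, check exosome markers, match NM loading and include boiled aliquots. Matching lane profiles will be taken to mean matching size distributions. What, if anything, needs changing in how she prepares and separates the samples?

The NM starts inside or on membrane vesicles, so the first concern is whether it gets out. At 2%, SDS should dissolve exosome membranes readily, and PBS contains too little potassium to precipitate much of the detergent. Marker checks, particle counts and matched NM loading address differences in the amount of material, while independent preparations cover batch variation.

Once released, however, the assemblies meet the same SDS. Amyloid cores generally survive it at room temperature, which is why the lysate assay works. Detergent-sensitive oligomers fall to monomer, and bundles or clusters of fibrils separate into their constituent polymers. The gel therefore sizes the resistant pieces left after treatment, which need not be the assemblies the exosomes carried.

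That matters for this comparison. One clone could package short fibrils individually and the other could package similar fibrils in large clumps. They would give matching lanes, yet deliver very different numbers of seeds for the same amount of NM. Likewise, one preparation could contain labile oligomers where the other contains monomer. Boiled aliquots show that a smear is heat-sensitive aggregate, but cannot reveal what dissociated before loading.

The separation adds a further blind spot, because 1.5% agarose resolves large polymers well but barely distinguishes monomers from small oligomers. A tighter gel would not restore assemblies already dismantled. Crosslinking could preserve them, but might also join NM to its neighbours in a crowded vesicle. Simply omitting detergent would leave her measuring the vesicles themselves.

She therefore needs to open the membranes gently and separate the contents without SDS. I would have her lyse the exosomes in a mild non-ionic detergent, run them on sucrose velocity gradients, and blot every fraction, including the pellet, for HA. As one precaution, she should confirm that a membrane marker moves to the top fractions, so that incomplete lysis is not mistaken for large assemblies. The size comparison should rest on those gradients, with matching agarose lanes taken to show only that the SDS-resistant cores are similar.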